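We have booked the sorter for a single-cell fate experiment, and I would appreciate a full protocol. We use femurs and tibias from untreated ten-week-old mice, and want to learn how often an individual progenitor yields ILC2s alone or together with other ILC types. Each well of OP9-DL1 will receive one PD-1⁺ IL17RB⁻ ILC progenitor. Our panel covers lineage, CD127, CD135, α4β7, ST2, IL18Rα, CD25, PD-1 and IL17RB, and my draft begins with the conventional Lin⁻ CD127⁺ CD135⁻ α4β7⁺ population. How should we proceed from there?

You can build on the draft as it stands. Requiring α4β7 undercounts cells that have reached the late ILC2-committed stage, since expression drops with the arrival of IL17RB. You are plating PD-1⁺ IL17RB⁻ progenitors, which are still α4β7-high at the moment of sorting, so the conventional gate is appropriate.

1. Seed OP9-DL1 stroma in 96-well plates the day before. On the morning of the sort, supply medium containing IL-7 at 20 ng/ml and SCF at 50 ng/ml.
2. Flush the bones into cold staining buffer, filter the suspension and count the cells. Block Fc receptors, then stain with your panel and a viability dye.
3. Prepare single-stain controls for compensation and fluorescence-minus-one controls for the boundaries, particularly those of α4β7, PD-1 and IL17RB.
4. Select live single cells, and reject anything positive for CD3ε, CD4, CD5, CD8α, CD11b, CD11c, CD19, NK1.1, Gr-1, B220 or Ter119.
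5. Draw the CD127⁺ CD135⁻ gate, followed by your α4β7⁺ gate.
6. Retain ST2⁻ IL18Rα⁺ events to exclude existing ILC2s, and place the final gate around PD-1⁺ IL17RB⁻ cells.
7. Check the plate alignment, then deposit one cell per well in single-cell mode. Turn on index recording so that each clone can be traced to its founder's staining. Leave several wells with stroma alone as background controls.
8. Inspect the wells regularly, and refresh the medium and cytokines until the clones are large enough to analyze.
9. Stain each clone for CD45 to distinguish it from stroma, and assess ILC types with NK1.1, ICOS, CD25, T-bet, GATA3 and RORγt.
10. Report the fraction of seeded wells that grew, followed by the proportions of clones containing one or several ILC types.

When interpreting the plates, remember that culture conditions influence fate. A clone containing only ILC2s shows what its founder did in that well, and does not establish that it had no other potential.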